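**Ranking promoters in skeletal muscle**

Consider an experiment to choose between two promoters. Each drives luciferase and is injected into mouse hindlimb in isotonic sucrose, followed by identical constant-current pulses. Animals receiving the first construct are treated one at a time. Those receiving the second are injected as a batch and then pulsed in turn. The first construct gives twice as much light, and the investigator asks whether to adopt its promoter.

Equal currents give comparable delivery only when the tissues have similar conductance during the pulse. Sucrose strengthens the field by lowering conductance, but living muscle erases about 40% of that drop within a minute and all of it within about five, even after a large injection. A minute's wait can cost about half the expression. Batch handling could thus explain the whole apparent difference between these promoters.

To assess the existing data, retrieve each pulse's current and voltage and calculate G_pulse = I/V. The ratio G_baseline/G_pulse approximates the field relative to uninjected muscle. Lower ratios in the batched animals indicate that promoter and delivery are confounded. Dividing luminescence by the ratio will not repair this, because expression need not be proportional to field.

The ranking requires a repeat in which the stimulator is armed first and every muscle is pulsed directly after its own injection, with the interval recorded. Since the recovery times rest on sparse evidence, a new preparation should be checked for conductance and expression at zero, one and five minutes in separate muscles.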